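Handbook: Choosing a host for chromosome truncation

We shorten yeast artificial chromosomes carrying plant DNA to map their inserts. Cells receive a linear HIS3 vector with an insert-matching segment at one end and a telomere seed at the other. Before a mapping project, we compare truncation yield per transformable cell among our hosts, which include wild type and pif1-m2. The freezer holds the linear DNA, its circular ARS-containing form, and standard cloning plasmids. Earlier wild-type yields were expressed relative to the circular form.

Colonies appear only when cells take up DNA and then maintain its marker. A circle therefore measures competence fairly only if every host maintains it similarly. In pif1-m2, a circle with a telomere seed can produce no colonies, although it requires no recombination.

1. Use a HIS3 CEN/ARS plasmid free of telomeric sequence as the reference. A reference that transforms one host poorly exaggerates that host's yield.
2. Split each competent preparation between 100 ng of reference and 100 ng of linear vector, so that both sample the same cells.
3. Correct counts for the fraction plated, then divide linear by reference to cancel competence.
4. Include wild type in at least three independent experiments. Earlier yields used another denominator and cannot be pooled with these.
5. Pilot the old circle alongside, plating the whole pif1-m2 transformation. The failure is known for one vector in S288C, and its mechanism is untested. Keep that circle only if its yield relative to the reference is similar in all hosts.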